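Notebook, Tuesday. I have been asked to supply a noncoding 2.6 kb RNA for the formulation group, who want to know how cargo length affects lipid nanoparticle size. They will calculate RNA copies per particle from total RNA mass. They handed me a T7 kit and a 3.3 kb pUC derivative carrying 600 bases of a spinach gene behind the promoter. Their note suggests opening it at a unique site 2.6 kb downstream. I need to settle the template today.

That cut would take 2 kb of the RNA from backbone, so I should look at what the polymerase will cross. Reading downstream on the map, I reach the origin at 1.0 kb. A pUC origin can terminate something like half of T7 transcripts without any terminator being marked. I could be handing over two cargo lengths, and their copy numbers would be wrong too. Thorough digestion would not prevent it.

My usable stretch is therefore 1.0 kb, leaving me 1.6 kb short. I will add 1.9 kb of plant DNA to the insert, pushing the origin out to 2.9 kb, and place a reverse primer to end the transcript at 2.6 kb. I must check that the added fragment brings no second T7 promoter.

The plant sequence might have stops of its own, so a DNase-treated pilot goes on a denaturing gel before I scale up. If cloning proves impossible, I will gel-purify the long product. I would provisionally budget for losing half the molecules plus recovery losses, although our conditions may give a different fraction.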